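Solvent clearing makes a mouse cochlea transparent so that antibody labels can be seen inside it. After a week or two in dibenzyl ether, however, one pigmented tissue develops its own far-red fluorescence. The mechanism is unknown, and the glow can be mistaken for labelling.

Plant biologists locate proteins by attaching a green fluorescent tag. At standard settings, chloroplasts can show a green rim without any tag, placing a protein in an envelope where it may not be.

In each case the specimen supplies light that is assigned to the label.

**Worked case**

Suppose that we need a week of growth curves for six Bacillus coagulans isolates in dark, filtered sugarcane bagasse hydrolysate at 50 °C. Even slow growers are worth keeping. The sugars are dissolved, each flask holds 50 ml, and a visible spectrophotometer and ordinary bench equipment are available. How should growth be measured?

An optical reading here would also include the material surrounding the target, and such contributions need not stay constant. The liquor stands where the pigmented tissue and chloroplasts stood. Their glow adds signal, whereas fading liquor would subtract it and cost us slow growers. Simply omitting the target is also an inadequate control, because the cells themselves may cause the change.

Clostridium thermocellum can lighten poplar hydrolysate enough to give negative OD600 against incubated sterile medium, so a flat curve can hide growth. Whether these isolates do likewise needs checking. From time zero, read each mixed sample against water, centrifuge, and promptly read its supernatant at the same dilution. Plot the difference. Treat sterile medium identically to reveal precipitates and any gap in colour, and check washed-pellet protein before rejecting an isolate.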